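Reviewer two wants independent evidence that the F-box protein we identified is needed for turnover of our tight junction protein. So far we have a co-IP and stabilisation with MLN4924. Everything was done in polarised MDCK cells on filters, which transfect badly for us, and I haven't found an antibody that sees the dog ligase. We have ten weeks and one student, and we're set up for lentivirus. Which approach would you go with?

I'd make lentiviral CRISPR knockout pools and rescue them with a tagged, guide-resistant F-box cDNA. You can verify editing by Sanger sequencing, so you won't need an antibody.

Allow four weeks to clone three guides against the dog gene plus a nontargeting control, transduce subconfluent cells on plastic, select and genotype. Stay with pools, since MDCK clones vary in their junctions. Build the rescue vector in parallel with a different selection marker.

Polarise the best two pools for five to seven days, check resistance, and run a cycloheximide chase (50 µg/mL, up to 12 hours), or a surface biotinylation chase for a long-lived membrane protein. Slower turnover, reversed by wild type but not an F-box deletion, should satisfy the reviewer.

If knockout impairs polarisation, use doxycycline-inducible shRNA after the monolayer forms, verified by qPCR.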